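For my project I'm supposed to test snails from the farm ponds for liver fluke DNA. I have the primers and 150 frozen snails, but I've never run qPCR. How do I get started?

Start by getting the assay working on known fluke DNA, then try about ten snails before committing the rest. Ask someone who runs qPCR to sit with you for the first plate.

1. Find the paper your primers came from. Check which fluke they detect and whether they need a probe or a dye such as SYBR Green, then order the matching master mix for your machine.

2. Get a positive control. DNA from an adult fluke is ideal, and a veterinary lab or abattoir may supply one.

3. Photograph and identify the snails before crushing them, recording each one's pond. Liver flukes such as Fasciola use lymnaeid snails, so prioritise those.

4. Extract small snails whole, using clean tools for each and a blank per batch. A mollusc kit or CTAB method handles their inhibitory mucus well. For larger snails, homogenise the whole soft body and take about 20 mg, since a foot snip can miss infection.

5. Follow the published reaction conditions. A typical 20 µL dye reaction contains 10 µL of 2x mix, 0.3 µM of each primer, 2 µL of DNA and water. Typical cycling is 95°C for 2 to 10 minutes, depending on the mix, then 40 cycles of 95°C for 15 seconds and 60°C for 60 seconds, followed by a melt curve.

6. Run five or six tenfold dilutions of your control in triplicate. The Cq, the cycle at which signal crosses the threshold, should rise about 3.3 per step.

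7. Test the pilot snails neat and at 1:10, with and without added fluke DNA. If spiked extracts run over a cycle or two later than spiked water, dilute or clean them up.

8. Run the rest in duplicate, with positive, water and extraction controls on every plate.

Count a snail as positive when both wells amplify, the melt peak matches your control and the blanks are clean. Repeat doubtful ones and sequence a few positives, since snails carry other flukes. Above all, keep control DNA and finished plates away from your setup bench.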